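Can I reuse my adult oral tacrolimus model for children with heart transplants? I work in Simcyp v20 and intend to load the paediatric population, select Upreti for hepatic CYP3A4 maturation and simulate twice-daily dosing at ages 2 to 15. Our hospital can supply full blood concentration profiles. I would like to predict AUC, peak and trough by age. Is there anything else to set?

**Best answer:** Yes, set intestinal CYP3A4 ontogeny. Upreti comes with none by default, meaning that every child gets the adult gut level. The gut wall metabolises much of a tacrolimus dose, so that assumption strongly affects exposure.

In children with kidney transplants, the default pairing overpredicts AUC about twofold, especially at younger ages. Giving the gut the Upreti curve too removes most of that bias, but leaves peaks roughly 40% high and troughs about a fifth low. This is known for kidney recipients of about 3 to 18 who aren't CYP3A5 high metabolisers. It isn't established for heart recipients or your two-year-olds, and labs differ in their results, so test it:

1. Run the Upreti liver with the flat gut.
2. Copy the liver CYP3A4 ontogeny parameters into the gut and rerun, changing nothing else.
3. Compare both runs with your hospital's AUCs, peaks and troughs across age.

Don't substitute a switch to default Salem for this test. Salem brings its own maturing gut curve, so you would change two organs together. Carry forward the gut setting that your heart recipients' data support.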